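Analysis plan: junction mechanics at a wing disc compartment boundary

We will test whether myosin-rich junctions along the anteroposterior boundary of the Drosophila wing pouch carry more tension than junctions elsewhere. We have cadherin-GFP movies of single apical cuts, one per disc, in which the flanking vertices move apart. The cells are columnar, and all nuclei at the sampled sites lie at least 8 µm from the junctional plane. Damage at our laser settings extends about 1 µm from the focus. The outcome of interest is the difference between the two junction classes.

Outward movement needs extra scrutiny in flat, overlapping epithelia such as the amnioserosa, where nuclei lie just beneath junctions and hitting one is associated with movement that resembles tensile recoil. Here the nearest nuclei are several micrometres beyond the reach of the damage. We will therefore read vertex separation as release of tension and analyse the existing movies in the standard way.

1. Track both vertices of each cut junction, with junction class concealed from the analyst where possible.
2. Subtract their separation before the cut from their separation in each later frame.
3. Estimate initial recoil speed from the slope of the early, approximately linear part of that curve, using the same interval for every movie.
4. Apply the same tracking to distant uncut junctions to establish background movement.
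5. Report the difference in mean speed between classes with a confidence interval, treating each disc as one replicate.

Faster recoil at the boundary will be interpreted as higher tension, assuming that viscous resistance is similar in both classes. The comparison is relative and will not give absolute forces.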